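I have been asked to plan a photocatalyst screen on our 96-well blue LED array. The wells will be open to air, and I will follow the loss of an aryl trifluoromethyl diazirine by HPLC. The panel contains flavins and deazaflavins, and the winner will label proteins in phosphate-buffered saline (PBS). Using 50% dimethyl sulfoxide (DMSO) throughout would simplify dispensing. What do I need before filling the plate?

I need to know whether my solvent distorts the ranking. In argon-sparged vials, one deazaflavin converts this kind of diazirine less fully in 50% DMSO than in PBS. Whether that extends to my panel in air is unsettled, but it could cost me a good candidate.

I'll run each catalyst in both media for 1, 2, 5 and 15 minutes with dark controls, going shorter if both finish by the first point. Where the curves match below full conversion, I'll keep the shared solvent. Where they differ either way, I'll benchmark in PBS.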